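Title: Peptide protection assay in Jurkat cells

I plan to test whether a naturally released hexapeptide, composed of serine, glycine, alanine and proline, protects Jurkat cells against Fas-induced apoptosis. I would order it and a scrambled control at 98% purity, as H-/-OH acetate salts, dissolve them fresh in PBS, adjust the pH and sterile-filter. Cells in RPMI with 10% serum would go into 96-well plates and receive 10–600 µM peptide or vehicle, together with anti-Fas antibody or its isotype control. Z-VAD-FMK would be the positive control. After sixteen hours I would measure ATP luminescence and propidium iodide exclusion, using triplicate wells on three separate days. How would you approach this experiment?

At 600 µM, what accompanies a peptide can matter as much as its sequence. Trifluoroacetate would be a concern, but you are ordering acetate salts and adjusting the pH, and roughly millimolar acetate should be tolerated in buffered medium. Impurities could total roughly 10 µM at the top dose, although the dose series and similarly prepared scramble give reasonable protection against misreading a nonspecific effect in a first experiment.

The composition raises few handling concerns. A short peptide of serine, glycine, alanine and proline should dissolve readily, pass through a filter with little loss and resist oxidation. Free termini leave it open to serum peptidases, so exposure may decline over sixteen hours. However, those termini are appropriate for a naturally released fragment, and capping them would test a different molecule. Fresh peptide is also present when Fas signalling begins, across a generous concentration range. Degradation would limit how broadly you could interpret a negative result, but does not justify removing serum and stressing the cells.

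ATP alone could mislead if the peptide or its amino acids altered metabolism or proliferation. The peptide-treated isotype wells should reveal that, and propidium iodide provides an independent measure of membrane integrity. Early apoptotic cells still exclude the dye, but sixteen hours should allow substantial loss of both ATP and integrity in Fas-sensitive Jurkat cells. Z-VAD-FMK will show whether the killing is caspase-dependent and whether the assay can detect rescue.

I would go ahead as planned. I am fairly confident that dose-dependent rescue in both readouts, exceeding that of the scramble and without a matching rise in the isotype wells, would support sequence-specific protection at sixteen hours.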